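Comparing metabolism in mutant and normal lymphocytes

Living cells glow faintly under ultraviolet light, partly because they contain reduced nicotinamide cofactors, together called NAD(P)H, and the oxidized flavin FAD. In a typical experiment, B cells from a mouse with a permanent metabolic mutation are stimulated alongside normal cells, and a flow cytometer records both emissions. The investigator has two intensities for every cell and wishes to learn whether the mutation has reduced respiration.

The signals are combined as the optical redox ratio, FAD/(NAD(P)H+FAD). An acute respiratory block traps NADH and lowers this value, but a chronic defect can raise it. Normal B cells gain NAD(P)H when activated. Those with impaired mitochondrial DNA replication may forgo nearly all of that gain while their FAD holds steady or increases. Loss of the main glucose transporter also raises the ratio. A high value alone thus cannot establish healthy respiration.

Begin with the controls that make the baseline interpretable. Each genotype needs resting and activated samples, compared within the same surface-marker subset. Unrecombined, reporter-negative cells in the culture provide an internal reference when present. Allow 45–60 minutes in glucose-free and glucose-containing media, and measure at one temperature.

Use 355 nm excitation, a 450/50 filter for NAD(P)H and a 560/40 filter for FAD. Exclude interference from antibodies and reporters. Compute the ratio from the medians and present all three values.

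The most informative step is to add oligomycin, titrated around 10 µM, after a baseline reading and follow NAD(P)H to a plateau. An increase indicates respiration, whereas a flat trace with a high starting ratio suggests a defect. About 5 µM FCCP should then reverse the increase in controls. An optional final addition of rotenone and antimycin A, each at 1 µM, requires several readings because mutants can overshoot temporarily.

Test fuel use separately by supplying starved cells with 10 mM glucose. Cells able to use it gain NAD(P)H and their ratio drops, sometimes more so in compensating mutants.

Finally, verify the defect by oxygen consumption, since fluorescence cannot rank genotypes. Distinguishing NADH from NADPH, or pool size from oxidation, requires biochemistry. The reversal rests on sparse mouse B cell data, and reports elsewhere are mixed, so determine its direction and size with your own controls.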